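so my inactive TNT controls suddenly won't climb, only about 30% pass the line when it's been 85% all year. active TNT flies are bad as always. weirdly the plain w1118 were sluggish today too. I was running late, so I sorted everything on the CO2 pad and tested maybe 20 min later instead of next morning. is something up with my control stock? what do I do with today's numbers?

Your stock is very probably fine, and it was the CO2. Twenty minutes is too little recovery for a climbing assay, especially after a long sort, and the sluggish w1118 flies point to something that affected everyone.

Keep today's numbers in your records, marked as 20 minutes of recovery, but exclude the whole session from the analysis. That includes the active TNT flies, since they had the same treatment.

1. If you still have the flies, put them on fresh food and retest after at least 24 hours, at your usual time of day. A return to about 85% settles it. Long exposures can linger, so allow 48 hours if they're only partly better.

2. For the real replicate, use a fresh, age-matched batch with under five minutes on the pad and your normal overnight recovery. Tip them into the test vials without gas.

3. If both controls are still slow, check the room and incubator temperatures, the food batch, and the vials for static or damp. Testing later in the day than usual can also lower scores.

4. Only if the inactive TNT flies stay poor while w1118 recovers would I suspect the stock and set up a new cross from a backup.

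Next time you're running late, sort with an aspirator or push the test back a day.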